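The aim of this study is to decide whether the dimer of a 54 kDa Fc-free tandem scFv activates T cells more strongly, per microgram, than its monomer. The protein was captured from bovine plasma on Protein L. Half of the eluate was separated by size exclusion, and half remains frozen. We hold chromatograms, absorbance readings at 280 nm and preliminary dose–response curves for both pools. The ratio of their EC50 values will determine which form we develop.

Potency will be compared only after we establish what each pool contains. Absorbance counts all protein, and Protein L eluates can carry bovine IgG, albumin–product complexes and kappa chains. The complexes favor earlier fractions, whereas kappa chains follow monomer, so the dosing errors need not cancel in a ratio.

1. We will exchange the reserved eluate into PBS, pH 7.2, and collect its Protein G flow-through. IgG binds, whereas Fc-free product should pass.
2. We will report product recovery and ELISA-based IgG removal, calculated as 1 − (IgG mass after / IgG mass before).
3. Following Superdex 200, about 500 ng per fraction will be examined on silver-stained 8% nonreducing gels. A 50 kDa band that shifts to 25 kDa on reduction will be treated as probable light-chain dimer. Blots will distinguish albumin from product.
4. We will pool the cleanest fractions of each form, remeasure concentrations and repeat the curves before calculating EC50(dimer) / EC50(monomer).

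If kappa chains remain, antigen-negative target cells will test for nonspecific activation. Residual contamination will be reported beside the ratio.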